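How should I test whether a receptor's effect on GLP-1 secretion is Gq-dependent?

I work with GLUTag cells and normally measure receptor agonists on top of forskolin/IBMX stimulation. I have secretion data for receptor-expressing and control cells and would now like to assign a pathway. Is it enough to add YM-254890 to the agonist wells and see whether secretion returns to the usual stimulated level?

That shortcut could label a stimulatory receptor Gq-dependent when it isn't, or miss the Gq dependence of an inhibitory one. Both errors occur because YM pushes down the forskolin/IBMX response by itself. This persists at 100 nM, and forskolin without IBMX should be distrusted too.

Use 300 nM PMA (phorbol 12-myristate 13-acetate) for two hours in 1 mM glucose. It acts on protein kinase C, beyond Gq, and YM does not measurably diminish the resulting secretion.

Preincubate for 15–30 minutes with just enough YM to nearly eliminate your agonist's calcium response, trying 100 nM first. In both cell populations, cross vehicle and YM with no stimulus, PMA, and PMA plus agonist. Proceed only if PMA-only secretion is preserved.

Take the agonist's percentage change from PMA alone within each arm, and repeat independently. Attenuation by YM suggests Gq, whereas no change despite proven blockade counts against it.

If PMA obscures your receptor's effect, try the less established 50 mM KCl. This advice rests on GLUTag cells and YM, so recheck the stimulus if you change either.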